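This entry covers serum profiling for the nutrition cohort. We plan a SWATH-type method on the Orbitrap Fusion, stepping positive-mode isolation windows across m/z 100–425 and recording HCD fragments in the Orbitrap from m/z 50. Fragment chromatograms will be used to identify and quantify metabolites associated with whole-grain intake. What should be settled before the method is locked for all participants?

The windows above m/z 250 share a fragment scan start of 50. On a Fusion, fragments beyond roughly five times that start can be weak, compromising their chromatograms.

1. Infuse a standard near 400 with fragments spanning 250. A local test matters because the effect is thinly documented and inconsistent across laboratories.
2. Cycle between starts of 50 and 85 several times with other settings fixed, so that spray drift cannot mimic a gain.
3. Compare absolute intensities, because normalization obscures which ions changed. A reproducible gain above 250 with little change at 85–250 marks an affected instrument.
4. If it is affected, verify heavy fragments and library matches for standards at 85, since that value is serviceable but not necessarily optimal.
5. If you also need fragments below 85, try a separate scan from 50. Confirm that it recovers them, because it lengthens the cycle and its value is unsettled.
6. Lock the method before the first batch to keep samples comparable. Use 85 on an affected instrument and 50 if the heavy ions show no gain.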